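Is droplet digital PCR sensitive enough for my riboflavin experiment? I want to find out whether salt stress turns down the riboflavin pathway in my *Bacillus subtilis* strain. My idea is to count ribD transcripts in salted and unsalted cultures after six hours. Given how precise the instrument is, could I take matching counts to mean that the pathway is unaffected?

No. Matching counts would tell you about ribD at six hours, and extra precision cannot extend that to its neighbors. RNA-seq of a nitrogen-deprived *Microcystis* strain shows no detectable change for certain microcystin genes even as others climb or drop and each cell holds less product. That finding concerns another organism, but you have yet to show agreement in yours.

Set up an assay for each rib gene, sample replicate cultures during salt exposure and after its removal, and measure riboflavin per cell each time. Judge the pathway from those curves together.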